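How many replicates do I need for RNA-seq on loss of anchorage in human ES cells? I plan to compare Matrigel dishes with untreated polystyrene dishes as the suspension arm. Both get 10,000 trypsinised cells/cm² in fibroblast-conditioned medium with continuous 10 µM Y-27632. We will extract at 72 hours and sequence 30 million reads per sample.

Before counting replicates, notice that one arm is defined by what a surface is supposed to do. Attachment depends jointly on surface, medium and cell state, and replication cannot rescue a treatment that never took place.

Your inhibitor weakens myosin II-dependent junctions and also permits attachment, probably helped by factors in the conditioned medium. You would be crediting loss of anchorage with differences between two anchored populations.

Under these conditions the cells form colonies on Matrigel, whereas on untreated plastic they attach and self-renew mostly apart. Move both arms to mTeSR with 10 µM Y-27632, in which they fail to attach to untreated plastic. Pilot that first, checking that the unattached cells stay viable and yield enough RNA at 72 hours. Then start with at least three independent cultures per arm.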